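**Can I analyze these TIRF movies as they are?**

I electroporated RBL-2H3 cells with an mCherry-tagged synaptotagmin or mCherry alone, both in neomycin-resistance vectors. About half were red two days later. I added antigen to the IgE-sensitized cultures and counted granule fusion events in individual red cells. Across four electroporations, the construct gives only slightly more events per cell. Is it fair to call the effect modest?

**Best answer:** Each count comes from one cell whose fluorescence shows that it expresses the plasmid. Trouble arises when a measurement pools a whole well, because untransfected neighbors also secrete and shrink the apparent effect. A day of G418, starting 24 hours after electroporation, can help in those assays. You scored only red cells, so the dark ones never entered your counts, and selection is unnecessary. Average the events per cell for each construct within each electroporation, compare the four pairs, and report the modest difference with its confidence interval.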